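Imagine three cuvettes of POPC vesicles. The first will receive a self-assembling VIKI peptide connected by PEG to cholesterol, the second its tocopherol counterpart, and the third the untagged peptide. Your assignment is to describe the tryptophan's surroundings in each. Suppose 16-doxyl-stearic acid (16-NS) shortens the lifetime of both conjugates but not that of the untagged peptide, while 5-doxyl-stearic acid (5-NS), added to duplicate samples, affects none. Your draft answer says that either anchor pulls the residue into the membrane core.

**Question 1. Does the draft follow from the lifetimes?**

It does not. With POPC, these conjugates are quenched by 16-NS alone while their tryptophan stays at least partly accessible to water. The tag is required for the pattern, but that does not show that it buries the residue. Perhaps the 16-doxyl group snorkels to a surface tryptophan, which leaves the lack of 5-NS quenching unexplained. Or perhaps 16-NS enters peptide aggregates, with free peptide providing some of the water-accessible signal. Neither account justifies a depth.

**Question 2. How should you determine the residue's surroundings?**

Use acrylamide, a quencher largely confined to water. For each of the three peptides, titrate a 5 μM solution in buffer and another containing 0.5 mM POPC. Excite at 290 nm and fit the ratio of unquenched to quenched intensity as I0/I = 1 + Ksv[acrylamide].

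Then determine emission centers of mass for 10 μM peptide in 2 μM dodecyl maltoside, in the presence and absence of 2 mM POPC. A nonpolar environment usually moves emission to shorter wavelengths. Movement to longer wavelengths, with most of the buffer Ksv surviving, signals at least partial exposure, averaged over bound and free molecules.

Should the two tests disagree, titrate 16-NS into vesicle-free peptide. Quenching shows that contact occurs without a bilayer, and calls for isolating the vesicle-bound peptide and remeasuring it.

**Question 3. How do you show binding, and what should the final answer say?**

Label vesicles with di-8-ANEPPS and add peptide in increments, running solvent and each free tag as controls. With emission at 670 nm, a decreasing 455/525 nm excitation ratio demonstrates membrane interaction independently of tryptophan, though not the proportion bound in the quenching cuvettes.

For the conjugates, expect this decrease, a largely retained Ksv and a red shift. Then strike out the membrane core and write, "Both conjugates interact with POPC, and their tryptophans remain at least partly exposed."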